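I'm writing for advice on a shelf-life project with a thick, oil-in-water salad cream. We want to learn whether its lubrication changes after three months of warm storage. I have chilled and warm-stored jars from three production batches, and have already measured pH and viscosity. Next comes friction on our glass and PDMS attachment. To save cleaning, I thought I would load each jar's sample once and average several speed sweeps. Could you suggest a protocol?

Plan on reloading, because each portion gives you only one sweep on nearly intact dressing. Sliding may rupture the emulsion and leave oil on the surfaces, reducing friction thereafter. Stored and chilled samples may differ in fragility, so your average would mix the effect of storage with damage done by the instrument.

1. Take several fresh aliquots per jar. Handle and rest them identically, with no preliminary sliding, and run three ascending sweeps on each.

2. Build the main curves from sweep one. Average aliquots within each batch, then report the mean and standard deviation across batches for each storage condition.

3. Treat sweeps two and three the same way, in separate plots. Track shear stability with each aliquot's relative decline in peak friction, (μ₁ − μ₃)/μ₁.

4. Examine unsmoothed first sweeps for a dip, which may signal that breakdown has already begun.

Support for this comes chiefly from model cheese spreads, and the effect's size in dressing is unknown. Run a stable Newtonian oil on new pins as a control. If it drifts similarly, condition and clean the pins before adding dressing.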